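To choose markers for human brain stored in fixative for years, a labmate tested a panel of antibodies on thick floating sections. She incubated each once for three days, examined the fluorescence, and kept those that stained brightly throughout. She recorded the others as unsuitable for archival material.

She may be discarding usable antibodies. Faint or shallow labeling often recovers, without retrieval or clearing, after one or two additional 72-hour rounds of fresh primary at the usual 1:200–1:250. She should retest, first applying ultraviolet light for 18–24 hours to lessen autofluorescence that conceals weak staining. Sections of 50 μm start with two primary rounds, while 100 μm sections get three, plus two of secondary. Since the evidence is mostly qualitative, she should confirm even labeling through the depth against no-primary controls, rejecting an antibody only after three rounds fail.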